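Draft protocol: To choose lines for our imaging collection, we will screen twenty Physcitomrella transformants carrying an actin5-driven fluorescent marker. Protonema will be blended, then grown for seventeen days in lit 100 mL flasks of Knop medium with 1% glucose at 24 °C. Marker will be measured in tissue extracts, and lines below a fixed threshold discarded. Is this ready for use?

Comments: This screen makes a permanent decision about genotypes from their performance in one medium. If a routine ingredient depresses the measured trait, an absolute cutoff records the medium's effect as a fault in the candidate.

Glucose is the ingredient to question. For reasons not understood, 1% can reduce actin5-driven product more than tenfold in about a fortnight in the light, while growth barely changes. Useful lines could be thrown away as weak expressers.

Screen without sugar. The caulonema it induces is no assurance of expression: auxin induces these filaments too, and raises product where sugar lowers it.

1. Prepare Knop with microelements and 1 g/L MES, pH 5.5, omitting both glucose and sucrose.
2. Start three flasks per line at about 100 mg dry weight per litre.
3. If more signal is needed, test 10 µM 1-naphthaleneacetic acid in separate flasks.
4. Assay on days 7 and 17 before discarding any line.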